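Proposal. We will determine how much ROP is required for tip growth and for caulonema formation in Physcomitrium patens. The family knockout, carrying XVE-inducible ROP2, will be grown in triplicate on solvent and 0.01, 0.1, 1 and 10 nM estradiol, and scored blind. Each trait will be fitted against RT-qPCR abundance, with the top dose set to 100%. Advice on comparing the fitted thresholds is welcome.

Review. The comparison needs observations between the thresholds and an axis that can tell them apart. Without those, fitted values mostly reflect the assumed curve.

Both traits could return between your 0.1 and 1 nM plates, and so appear to share a requirement. ROP2 rescue can be completed below 1 nM, with a mere doubling separating states. Moreover, transcripts up to about 0.4 nM can sit near the detection limit and fail to track dose.

Please substitute 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and add 1 µM, since 10 nM is not maximal in every line. If that raises expression or rescue, titrate from 1 nM to 1 µM. Express measurable transcripts as a fraction of the wild-type family total, which your plateau may not reach. For the low thresholds, replace the fits with the order in which phenotypes appear as dose rises.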